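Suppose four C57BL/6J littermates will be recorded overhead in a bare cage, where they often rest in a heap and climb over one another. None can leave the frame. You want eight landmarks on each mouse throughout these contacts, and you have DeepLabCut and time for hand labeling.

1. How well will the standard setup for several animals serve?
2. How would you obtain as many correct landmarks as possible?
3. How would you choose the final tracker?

**Answer 1.** The standard setup is multi-animal DeepLabCut, and it drops keypoints when similar mice crowd together. The heaps will therefore have incomplete poses.

**Answer 2.** Use multi-animal tracking as a first pass, with six points per mouse, and correct its identity swaps. Draw two of those points on each mouse in its own color. Next, create a single-animal project with EfficientNet_b0 and 32 body parts, one for each combination of mouse and landmark, such as `green_nose`. Label by color, estimating parts covered by littermates, then train and predict on the marked videos. Add about 200 frames per round until held-out accuracy levels off. This recovers more correct points, though misplaced points sometimes increase too.

**Answer 3.** Hand-label contact scenes that neither tracker trained on. For each tracker, calculate correct points divided by all true points. Dividing by predicted points would excuse omissions and narrow or hide the difference. Count misplacements and wrong identities separately. Switch if the marked project gets more points right and its misplacements are tolerable.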